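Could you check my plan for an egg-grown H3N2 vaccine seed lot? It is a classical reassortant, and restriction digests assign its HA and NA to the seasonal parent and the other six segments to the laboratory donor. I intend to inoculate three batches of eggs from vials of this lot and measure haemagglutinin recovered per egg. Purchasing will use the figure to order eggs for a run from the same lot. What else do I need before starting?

Egg-grown influenza A vaccine reassortants nearly always have amino acid differences from their parents, and a segment assigned to one parent by digest occasionally shows both versions when sequenced. That matters when someone claims that a particular segment causes a trait, because a mutation or a second population could be responsible. Such a claim requires sequencing the tested stock and following the trait across verified clones.

Your figure, however, describes one lot and will be used to order eggs for that same lot. Whatever the vials contain contributes to both your measurement and the run. Testing the stock as it stands is therefore right, and a purified subclone would tell you about material that nobody plans to use.

Take representative vials, and match the egg age, inoculum, incubation and harvest conditions to those of the intended run. Measure haemagglutinin per egg in each batch, and report the mean and spread under the lot number. Divide the amount required by that mean, add your usual allowance for losses, and send purchasing the result.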